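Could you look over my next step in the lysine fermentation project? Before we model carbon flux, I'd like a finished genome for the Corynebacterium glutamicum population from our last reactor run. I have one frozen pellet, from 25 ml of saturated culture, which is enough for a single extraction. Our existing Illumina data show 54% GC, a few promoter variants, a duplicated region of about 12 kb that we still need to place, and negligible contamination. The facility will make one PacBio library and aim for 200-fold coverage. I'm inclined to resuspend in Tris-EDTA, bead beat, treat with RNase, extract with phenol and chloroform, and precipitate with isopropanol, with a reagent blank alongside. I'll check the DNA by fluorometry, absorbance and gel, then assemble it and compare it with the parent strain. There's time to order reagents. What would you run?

The step I'd worry about is bead beating. It will open Corynebacterium well, but the first DNA released keeps being battered while the remaining cells break, and much of it could end up only a few kilobases long. Placing your duplication takes reads that cross a whole 12 kb copy into distinguishing sequence on both sides, and spanning a tandem pair takes more than 24 kb. You could get excellent yield, purity and 200-fold coverage yet still have the repeat unresolved. Mild beating sometimes leaves enough long DNA, but your gel would only tell you after the pellet was spent.

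Gentle lysis has the opposite risk. The mycolic acid envelope resists lysozyme, especially in saturated cultures, so DNA could stay inside intact cells and be discarded with the debris. Your pellet should hold far more than one library needs, though, so even partial lysis is likely to suffice.

The other concerns are smaller. A GC content of 54% is comfortable for PacBio, contamination is already negligible, and your absorbance readings should flag substantial phenol carryover. Because this is a population, the duplication may be present in only some cells, but that depth should reveal a reasonably common arrangement if the reads are long enough.

I'd replace the beads with enzymatic lysis. Resuspend thoroughly in Tris-EDTA with 20 mg/ml lysozyme and about 250 U/ml mutanolysin, incubate for two to three hours at 37°C, then add proteinase K and 1% SDS for an hour or two at 55°C. Before adding phenol, spin out any unlysed material and keep it frozen, so you can digest it again if the yield is poor. Continue with your RNase treatment, extraction, precipitation and checks, mixing by inversion and using wide-bore tips, and give the facility the DNA for a library with inserts of around 20 kb.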